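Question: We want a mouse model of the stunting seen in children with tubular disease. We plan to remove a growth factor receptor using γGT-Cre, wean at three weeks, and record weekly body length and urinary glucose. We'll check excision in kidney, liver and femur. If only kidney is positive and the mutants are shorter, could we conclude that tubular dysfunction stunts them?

Best answer: You would be extending a tool's selectivity from the places you sampled to places you didn't. Anything else that it picks out gets counted under the target's name. Bacteriologists meet this when typing Listeria: a PCR pattern that normally identifies one serotype also turns up in certain strains of others, which inflates its count however often the test is repeated.

Your unsampled territory is the vertebral column, which supplies most of body length and has a different embryonic origin from the femur. A local defect there would exaggerate renal stunting.

So, not yet. γGT-Cre can recombine in the spine despite a negative long bone. That probably underlies accompanying vertebral deformities, though the evidence concerns just one gene. Run lumbosacral spine as its own PCR sample from several mice, score tails from birth, and radiograph for wedged or fused vertebrae. Measure femur length separately. If the spine is positive, body length alone cannot support your model.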